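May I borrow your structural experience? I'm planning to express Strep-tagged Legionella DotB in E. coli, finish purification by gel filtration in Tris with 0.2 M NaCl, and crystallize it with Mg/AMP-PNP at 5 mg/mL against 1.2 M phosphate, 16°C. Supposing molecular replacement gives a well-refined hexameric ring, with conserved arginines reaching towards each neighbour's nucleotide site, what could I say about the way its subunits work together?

You could say that the ATPase sites are built between neighbouring subunits, giving a plausible route for coupling hydrolysis around the ring. Those arginines are well placed to sense the neighbour's nucleotide and assist catalysis.

Could the high phosphate or crystal packing have forced the ring together? I doubt it. DotB belongs to the PilT/VirB11 group of ATPases, which characteristically form hexamers, and accidental packing would hardly aim conserved arginines at every nucleotide site. Your gel filtration will also indicate its size in solution.

I'd compare domain angles and nucleotide density between subunits next. Differences could suggest a cycle, although one structure can't establish the order of firing.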